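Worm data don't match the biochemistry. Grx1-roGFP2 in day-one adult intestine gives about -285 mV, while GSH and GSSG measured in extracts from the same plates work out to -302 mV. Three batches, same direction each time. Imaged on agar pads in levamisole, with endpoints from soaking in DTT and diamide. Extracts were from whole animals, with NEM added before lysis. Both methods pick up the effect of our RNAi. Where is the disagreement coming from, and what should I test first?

Most likely the two methods are measuring different things. The sensor reports intestinal cytosol, while the extract averages every tissue and compartment, including germline and embryos. A 17 mV gap is respectable agreement, and both support your RNAi effect. I'd check these in order, starting with the spreadsheet.

1. Make sure both calculations use the same pH and temperature. Just 0.3 pH units would cover the gap, for example if the sensor calculation assumes pH 7 and the extract assumes pH 7.3.

2. Check the sensor midpoint. The customary -280 mV belongs to plain roGFP2, and fusing Grx1 to its N-terminus can lower it by about 10 mV. If you used -280, recalculating with -290 moves your intestine to about -295 mV. That value isn't settled, so titrate your purified construct if the absolute number matters.

3. Check the worm volume used to calculate concentrations. The potential depends on GSH squared over GSSG, so overestimating both twofold makes the extract only 9 mV too negative, but that's half your discrepancy.

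4. Image nontransgenic worms at identical settings. Gut granules fluoresce at 405 nm and mimic oxidation, so mask them or subtract their contribution.

5. Test the endpoints with longer soaks or cut worms, since the cuticle limits entry. Incomplete oxidation by diamide makes resting animals look too oxidized. Confirm that you applied the 488 intensity correction too.

6. Compare worms imaged immediately with those mounted for 15 minutes, and try bead immobilization if the ratio drifts.

If the gap survives, report the values separately as intestinal and whole-animal potentials, and base your conclusion on the RNAi shift within each method.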